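Catalase is added to honey to find how much of its antibacterial activity comes from peroxide, which the enzyme destroys. For uncertain reasons, it can also weaken inhibition by another ingredient, methylglyoxal. Subtracting the activity that survives therefore tends to exaggerate peroxide's share.

The error can run the other way. S0859 blocks bicarbonate uptake in airway cultures and should lower the current across them. It first causes a brief rise, probably through chloride channels, so early inhibition looks too small.

In both cases a reagent does two things, and one subtraction reports them as one. Each needs a control that measures the second action on its own.

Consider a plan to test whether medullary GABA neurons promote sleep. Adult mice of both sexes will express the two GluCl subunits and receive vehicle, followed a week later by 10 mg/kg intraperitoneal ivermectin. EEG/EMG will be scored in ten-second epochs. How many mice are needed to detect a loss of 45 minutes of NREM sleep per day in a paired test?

Before counting mice, ask what the paired difference contains. Ivermectin stands where catalase did, and silencing where peroxide removal did. The second action, known from observation and not from analogy, is that 10 mg/kg increases wakefulness and reduces NREM and REM sleep in mice lacking a functional channel. This can be as consistent as a real phenotype, so more animals would only strengthen a false claim that the neurons promote sleep. Nor can it be assumed to pass quickly, like the airway transient.

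Settle the dose first. On limited evidence, 5 mg/kg silences without detectably disturbing control sleep, while 2.5 mg/kg fails to alter sleep even with both subunits. Give 5 mg/kg to mice expressing only the β subunit, recording 24 hours before and at least 48 after. Require confidence intervals that exclude a 45-minute shift, and confirm silencing in two-subunit mice. Then calculate the sample size for two groups, each receiving vehicle and ivermectin, with power to detect 45 minutes in the group × treatment interaction.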